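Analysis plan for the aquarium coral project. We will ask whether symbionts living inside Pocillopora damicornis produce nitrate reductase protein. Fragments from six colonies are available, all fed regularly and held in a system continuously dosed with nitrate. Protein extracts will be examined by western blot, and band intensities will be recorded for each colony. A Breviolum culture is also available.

Band intensity in these algae depends on recent nitrogen history. The enzyme builds up when nitrate follows deprivation and can be invisible under constant supply, so blanks from the dosed system would not answer our question.

We will therefore withhold food for two weeks, hold fragments in nitrogen-depleted seawater for 24 hours, and add 50 μM nitrate with the lights on. At zero, three and six hours we will isolate symbionts and extract them immediately.

The outcome will be background-corrected intensity near 110 kDa divided by cytochrome f intensity near 32 kDa. Our primary contrast will be each colony's change from zero to three hours, because we expect a weak signal that fades by six. Unenriched fragments will run in parallel, but they can also give bands and will not count as negative controls.

Each gel will carry purified plant enzyme and Breviolum starved for four days, then given 500 μM nitrate for three lit hours. If these and cytochrome f work, blanks will be reported as below detection, with no inference about assimilation. Evidence in corals is thin, so we will pilot the timing.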